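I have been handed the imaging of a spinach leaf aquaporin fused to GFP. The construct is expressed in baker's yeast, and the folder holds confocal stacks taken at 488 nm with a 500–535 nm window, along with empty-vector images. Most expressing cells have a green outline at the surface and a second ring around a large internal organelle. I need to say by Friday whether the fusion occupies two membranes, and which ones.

An aquaporin with an extra ring would worry me in mesophyll, where chloroplasts can give off their own green light at the rim. In that tissue I would want a lifetime or a spectrum before believing in a second location. But only the gene came from a leaf. These cells are yeast and have no chloroplasts, so standard marker work will answer the question.

I will set the background from the empty-vector images, after confirming that acquisition settings match. The likely candidates for the inner ring are the vacuolar membrane and the perinuclear endoplasmic reticulum. I will label the first with an FM4-64 pulse and chase, and the second with a red ER marker in a separate culture. Then I will scan the channels sequentially and compare line profiles in healthy, moderately expressing cells.

The surface outline also needs a plasma membrane marker, since cortical ER lies just beneath it. I will report whichever membranes match, stating that the result describes targeting in yeast.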